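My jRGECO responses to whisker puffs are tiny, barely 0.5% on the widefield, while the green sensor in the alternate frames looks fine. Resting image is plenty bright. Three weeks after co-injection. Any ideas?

My best bet is that much of that bright resting image is unresponsive background, diluting your ΔF/F. Widefield jRGECO responses are often only a percent or two, so it doesn't take much. The background could be optical, from excitation leak, autofluorescence or green sensor emission, or it could be jRGECO itself, which accumulates in lysosomes as fluorescent but unresponsive protein.

Start by repeating 20 to 30 puffs with the blue LED off and everything else unchanged. If the red baseline drops and the response grows, blue light is contributing. An immediate, large drop suggests it is spilling into the red frames, common with rolling shutters, so pulse the LEDs only while all rows are exposing. Strong blue also photoswitches jRGECO into a brighter state, so if the effect survives correct timing, reduce blue power.

If nothing changes, compare the injection site with uninjected cortex after subtracting the camera offset. Similar brightness means leak or autofluorescence is swamping weak expression. A nonfluorescent reflector that looks bright confirms a leak. Make sure the LED has its own exciter near 560 nm, since lime LEDs are broad enough to excite the green sensor through a dual-band set. They also have a second peak near 425 nm that can slip past even a narrow exciter and do the same. Temporarily fitting a red-only emitter will show whether green emission is getting in. The violet leak varies by rig, so image a green-only sample through your dual-band emitter with and without a 450 nm longpass on the lime LED. If the red frames dim beyond ordinary transmission loss, leave the longpass in and repeat the affected recordings.

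Next, look at the time course. A quick rise cut short by a dip after half a second or so suggests hemoglobin absorption, which is still strong at your excitation wavelength. Measure the first 300 ms in a small region over the responding barrels, and use reflectance correction for longer stimuli.

If those checks pass, examine the cells by two-photon or in sections. Bright puncta or filled nuclei suggest accumulation or overexpression, so try three to five times less virus. Sparse, dim cells call for another week or two, or a higher share of jRGECO in the mix. If blue light remains the problem, jRCaMP1b avoids photoswitching, though it is less sensitive.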